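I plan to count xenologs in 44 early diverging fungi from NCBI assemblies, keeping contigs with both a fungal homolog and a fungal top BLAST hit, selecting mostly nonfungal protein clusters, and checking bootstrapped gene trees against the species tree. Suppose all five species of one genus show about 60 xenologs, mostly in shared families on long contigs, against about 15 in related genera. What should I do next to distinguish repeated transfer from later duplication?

Next, reconcile each family's gene tree with the species tree under a duplication, transfer and loss model, including all copies from the five species and a broad sample of possible donors. Then compare the copies' flanking genes.

One transfer followed by duplication should give a single supported fungal clade nested among donor sequences. Duplications before speciation give subclades that each repeat the species tree, while later ones give species-specific clusters, often in tandem. Repeated transfers should give separate fungal clades with different donor neighbours, usually at unrelated loci. Test these against a tree constrained to fungal monophyly, and leave poorly supported families unresolved.

Assembly quality is an unlikely explanation for the excess. Contaminants would hardly recur in five species on long contigs anchored by fungal genes, and the related assemblies would all have to miss roughly three quarters of their xenologs to create that gap.

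Report inferred transfer events separately from gene copies for each branch. The shared families point to acquisition in the genus's ancestor, and reconciliation will estimate how much duplication added afterwards.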